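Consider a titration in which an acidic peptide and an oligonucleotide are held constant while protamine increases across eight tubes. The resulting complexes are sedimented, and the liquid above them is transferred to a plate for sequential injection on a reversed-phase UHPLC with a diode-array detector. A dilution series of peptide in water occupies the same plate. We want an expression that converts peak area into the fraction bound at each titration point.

Each peak counts only the peptide that elutes during its run. Some acidic peptide can remain behind, even through a strong gradient, and emerge one injection later. Thus

A = krC + m,

where k is the response factor, C the concentration, r the fraction eluting on time and m the area inherited from the previous injection.

Neglecting m and treating r as constant across the standards, calibration returns

C(apparent) = C × r(sample) / r(standard).

Protamine brings r closer to one. The standards have none, so free peptide is overstated, by a factor that can vary along the titration.

We therefore need enough protamine everywhere to make r nearly one and m nearly zero. After removing the complexes, combine 190 µL of every supernatant and standard with 10 µL of 1.5 mg/mL protamine. Using pre-spike concentrations cancels the dilution, leaving

fraction bound = 1 − C / C(applied).

This requires clear mixtures and resolved peaks. The added 75 µg/mL has only qualitative support from one system. Verify negligible m with a protamine-only blank after the highest spiked standard, and verify constant area up to the greatest total protamine expected. Otherwise, increase the addition.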